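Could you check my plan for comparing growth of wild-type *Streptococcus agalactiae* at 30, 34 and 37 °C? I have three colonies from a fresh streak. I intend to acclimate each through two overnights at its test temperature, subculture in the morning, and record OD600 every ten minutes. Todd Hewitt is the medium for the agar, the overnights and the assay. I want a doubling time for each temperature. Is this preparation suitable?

Yes, keep your acclimation steps. Serial overnights are a concern for this species when they are done in chemically defined medium. There, mutants of *fabT*, which encodes the repressor of fatty acid synthesis, can become a substantial part of the population within one to three cultures, so apparent acclimation may be a change of genotype. Your cells stay in Todd Hewitt from streak to final reading, and that selection has not been seen in this broth. You have no reason to shorten the preculture or add *fabT* sequencing.

1. Carry the three colonies separately through both overnights at each temperature.
2. Subculture into prewarmed broth and grow to an OD600 of about 0.4.
3. Start the assay at about 0.05, with uninoculated broth as the blank.
4. Subtract the blank, plot ln OD against time, and fit the straight region.
5. Calculate doubling time as ln 2 divided by the slope.

Average any replicate wells within each colony, then report the mean and spread across colonies for each temperature.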